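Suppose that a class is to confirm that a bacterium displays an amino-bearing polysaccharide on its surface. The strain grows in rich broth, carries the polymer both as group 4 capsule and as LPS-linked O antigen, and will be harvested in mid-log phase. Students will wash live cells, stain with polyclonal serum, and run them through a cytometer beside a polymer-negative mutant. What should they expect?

The protocol withholds fixation, a choice usually made to protect the target. Such caution is often misplaced, because plentiful targets can stay recognisable after harsh processing. In deep-rough mutants it can also mislead. Their capsule can stain strongly after dilute formalin but poorly when live, probably because it detaches unless cross-linked.

For handling to erase most of the signal, though, most of the antigen must be loosely held. This strain also joins the polymer covalently to LPS, which is anchored in the outer membrane, and cells with such O antigen stain well live.

The class should therefore expect fluorescence clearly above that of the mutant, and should run the protocol as written. They should report the result as surface polysaccharide, since the serum sees capsule and O antigen alike.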